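A rigid filter designed around typical examples makes its mistakes in one place, among the real cases that are least typical.

In metabolite mass spectrometry, a default intensity requirement can preserve a compound's main ion while deleting its weaker adducts and fragments. Detection appears successful, but the software no longer has the related ions it needs to calculate the compound's mass.

In genome modelling, infrequent contacts between chromosomes are often dropped as noise. Collectively they determine where chromosomes lie, so the models misplace them. In both fields, the filter has to be tested against independently known answers.

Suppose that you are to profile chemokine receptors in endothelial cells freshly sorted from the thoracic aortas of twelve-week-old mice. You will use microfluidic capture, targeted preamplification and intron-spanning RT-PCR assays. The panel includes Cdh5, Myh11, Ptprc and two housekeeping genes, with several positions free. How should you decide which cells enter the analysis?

Any admission rule will encode a picture of the typical cell, and real cells that depart from it will disappear together. Expecting endothelium to lack Myh11 is such a picture. Aortic endothelial cells can all carry a little, and would go the way of the weak ions and infrequent contacts. This finding has limited support and no established explanation. Simply removing the filter will not do, since contaminants can approach a fifth of a sorted sample. Assess Myh11 against real smooth muscle instead.

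1. Profile smooth muscle from the same aortas alongside the candidates.
2. Keep visually confirmed single cells expressing Gapdh and Hprt, and exclude any with Ptprc.
3. Plot Myh11 Ct for both populations. Start with a cutoff midway between the medians, if it falls in a clear gap.
4. Keep Cdh5-positive cells with Myh11 undetected or its Ct above the cutoff. Mark overlapping cells as ambiguous.
5. Check that retained cells generally express endothelial Gpr116 and Eltd1, with muscle Lgr6 and Mrgprf low or absent. Treat strong expression of both sets as a probable doublet.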